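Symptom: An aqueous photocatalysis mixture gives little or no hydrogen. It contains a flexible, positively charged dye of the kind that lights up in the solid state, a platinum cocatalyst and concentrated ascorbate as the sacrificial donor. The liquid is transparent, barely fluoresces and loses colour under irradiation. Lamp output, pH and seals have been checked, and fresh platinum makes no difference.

Likely cause: The dye is dissolved and sheds its excitation through molecular motion. High ionic strength does not ensure aggregation. Excess ascorbate can dissolve even a dye supplied as its iodide, probably through counterion exchange.

Remedy: Supply a charge-diffuse anion. Iodide works and is compatible with hydrogen evolution on platinum, while chloride, bromide and nitrate are poor substitutes. Add sodium iodide stepwise to the dye in the working donor solution, and test activity where fluorescence quantum yield reaches a plateau and microscopy shows particles. For 0.1 mM dye in 1 M ascorbate at pH 4, start at 25 mM iodide, added after the platinum. Titrate afresh for every medium.

If rates remain low: Remove any heating and slow cooling step. Rapidly formed aggregates can be around tenfold more active than annealed ones, a gap that brightness understates. Evidence for the dose and this penalty is limited to one dye family, so compare preparations yourself.

Confirmation: A matched vial given water instead of salt should remain inactive, and filtration should leave the activity with the solid.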